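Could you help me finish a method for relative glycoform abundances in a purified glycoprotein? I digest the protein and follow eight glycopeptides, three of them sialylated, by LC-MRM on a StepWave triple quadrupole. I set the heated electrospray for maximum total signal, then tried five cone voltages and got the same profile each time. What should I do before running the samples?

Optimize desolvation temperature, desolvation gas and capillary voltage together to minimize sialic acid loss. Heat and gas especially can break glycopeptides regardless of cone voltage, so your five profiles could be equally biased.

Measure a sialylated parent's area P and the coeluting area D of its product lacking one sialic acid, keeping the native smaller glycoform resolved. Run a three-factor design with repeated center points, and select the lowest D/(D + P) with usable signal. Sources and peptides may differ, so check that ratio against cone and offset too.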